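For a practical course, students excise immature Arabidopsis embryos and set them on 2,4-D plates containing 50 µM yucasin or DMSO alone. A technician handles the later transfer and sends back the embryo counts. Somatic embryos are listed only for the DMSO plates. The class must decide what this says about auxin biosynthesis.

Question 1: Do the counts prove that biosynthesis is required?

No. Yucasin can kill all freshly excised explants, and dead tissue makes no embryos. Healthy controls cannot exclude this.

Question 2: What should the class change?

They should grow every explant without yucasin for one day, then transfer each to inhibitor or solvent. The delay allows survival.

Question 3: When can a zero be interpreted?

It becomes meaningful once treated explants are confirmed alive. Because the lethality has only one source, students should also compare survival with and without the delay.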